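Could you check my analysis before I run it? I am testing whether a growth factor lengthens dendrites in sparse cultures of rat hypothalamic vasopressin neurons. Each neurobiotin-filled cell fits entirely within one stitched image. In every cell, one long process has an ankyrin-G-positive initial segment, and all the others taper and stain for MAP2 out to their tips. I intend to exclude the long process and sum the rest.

Your staining already accounts for every process from origin to tip. Vasopressin magnocellular neurons traced in tissue can have extra axon-like processes, which inflate dendritic length when they are labeled dendrites by default. Your cells each show one axon, and everything else has both the shape and the marker of a dendrite, so go ahead. Exclude the axon with its branches, trace the remainder blind to treatment, and sum the length per cell. Then compare the groups, using independent culture preparations as your replicates.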